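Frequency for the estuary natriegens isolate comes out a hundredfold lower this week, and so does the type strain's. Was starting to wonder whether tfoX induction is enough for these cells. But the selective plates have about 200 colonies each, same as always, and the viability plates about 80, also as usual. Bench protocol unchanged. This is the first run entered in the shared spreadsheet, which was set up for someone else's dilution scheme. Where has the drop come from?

Almost certainly from the spreadsheet. Your counts and protocol are unchanged, so the real frequency is too, and there's no reason to doubt tfoX induction. The sheet is probably applying the other person's dilution factors or plated volumes. Treating your viability plate as two tenfold steps more dilute would give exactly this drop in both strains.

Work out one sample by hand, dividing selective CFU/mL by viable CFU/mL using your own dilutions and volumes, and compare it with the sheet. Then give dilution and volume their own input columns and recalculate, taking care not to alter anyone else's results. The experiment doesn't need repeating.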